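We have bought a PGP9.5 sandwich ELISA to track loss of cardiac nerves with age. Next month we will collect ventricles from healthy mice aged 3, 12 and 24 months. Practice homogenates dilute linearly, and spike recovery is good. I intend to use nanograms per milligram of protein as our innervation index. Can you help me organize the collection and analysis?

The most important change is to keep intact tissue for microscopy. Your ELISA may measure PGP9.5 accurately, but this protein, also called UCHL1, comes mostly from cardiomyocytes. Expect them to contribute around three quarters in healthy young mice, and to raise their output after infarction. That fraction is provisional and may differ in old animals. Spike recovery says nothing about cellular origin, which takes denervated or cell-specific knockout tissue to establish.

1. Fix a transverse slice from the same level of every heart before homogenizing.
2. Label PGP9.5 together with troponin T for muscle and tyrosine hydroxylase for sympathetic axons.
3. Image equivalent depths and orientations, setting thresholds against myocyte staining at each age.
4. Keep only fiber-shaped objects outside myocytes, and see whether tyrosine hydroxylase supports the trend.
5. Divide fiber area by myocardial area, average within each mouse, and scale to the three-month mean. Measure myocyte size, because hypertrophy with age can spread fibers apart.

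You can still run the kit on leftover tissue, provided you label the result total myocardial UCHL1.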